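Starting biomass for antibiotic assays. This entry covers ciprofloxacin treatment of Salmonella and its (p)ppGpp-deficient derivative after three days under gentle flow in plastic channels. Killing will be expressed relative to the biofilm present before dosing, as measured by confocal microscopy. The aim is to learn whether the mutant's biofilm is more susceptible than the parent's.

Such mutants leave residual aggregates, often already partly dead. Counting everything could mistake later washout for killing, while flushing blindly could discard fragile biofilm.

1. Live/dead stain untreated companion channels of both strains, to establish existing death.
2. Film and z-stack marked fields at growth flow, to identify drifting cells.
3. Flush both identically, much faster but preserving parental structures, and reimage, to reveal what stays.
4. Compare mutant-to-parent biomass ratios, since a fall means handling affects the baseline. If they match, omit flushing. If the ratio falls, report both baselines and normalise to the one matching the dosed channels' handling.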